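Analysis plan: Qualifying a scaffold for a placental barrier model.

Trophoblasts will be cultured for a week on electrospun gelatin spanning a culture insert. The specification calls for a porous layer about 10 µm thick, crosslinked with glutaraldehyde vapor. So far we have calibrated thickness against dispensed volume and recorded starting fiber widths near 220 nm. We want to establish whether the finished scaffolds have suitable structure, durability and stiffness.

The decisive choice is to crosslink the gelatin on a much thicker mat of polyvinylpyrrolidone (PVP). Water evaporating from the glutaraldehyde solution can turn unprotected fibers into a solid sheet. Frames do not prevent this, and solutions of 15% or less give a day of stability at most. Although PVP itself collapses, it does not overrun the gelatin. It appears to act as a moisture sink while the gelatin holds its form.

1. We will spin 175 µm of PVP (1.3 MDa, 10% w/v in ethanol) onto a slowly rotating drum, starting at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. We will add 10 µm of gelatin directly and desiccate the stack.
3. Baseline electron micrographs will supply about 100 gelatin fiber diameters.
4. Intact stacks will spend 90 minutes above 25% glutaraldehyde at room temperature, in a closed chamber within a fume hood. Chamber volume and mat area will stay fixed.
5. We will image both faces and repeat the diameter measurements. A batch passes if its gelatin fibers remain separate and unthickened. A PVP film beneath is expected.
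6. Stacks will be clamped dry, with gelatin toward the cells, avoiding bends that crack the backing. No water or ethanol will touch them beforehand, because either removes the support.
7. Immersion will dissolve the PVP, followed by four hours in 2 M glycine, two buffered saline washes, and equilibration in medium.
8. We will follow integrity for seven days and adopt the shortest exposure that lasts that long.
9. Mechanical tests will use wet, PVP-free scaffolds, as the dry stack can exaggerate stiffness by four or more orders of magnitude.

The mechanism is inferred, and how much the backing helps is uncertain, so the first run will include gelatin alone. If backed fibers fuse, we will try drier or thicker PVP, recognizing that neither adjustment has been tested.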